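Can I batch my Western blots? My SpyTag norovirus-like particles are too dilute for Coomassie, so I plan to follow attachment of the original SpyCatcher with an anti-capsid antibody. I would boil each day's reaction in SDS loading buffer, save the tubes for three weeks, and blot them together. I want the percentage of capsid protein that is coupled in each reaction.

Batch the membranes instead. In your system, boiled samples kept for a long time give falsely high coupling, something known from lab practice and not from published figures. An antibody detects conjugate formed in storage just as it detects the real product. Saved tubes are trustworthy only if they agree with an aliquot run fresh and a mix of individually boiled partners, saved alongside them, develops no conjugate. Run and transfer each day's sample immediately after boiling, probe the membranes together, and divide the shifted capsid signal by total capsid signal.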